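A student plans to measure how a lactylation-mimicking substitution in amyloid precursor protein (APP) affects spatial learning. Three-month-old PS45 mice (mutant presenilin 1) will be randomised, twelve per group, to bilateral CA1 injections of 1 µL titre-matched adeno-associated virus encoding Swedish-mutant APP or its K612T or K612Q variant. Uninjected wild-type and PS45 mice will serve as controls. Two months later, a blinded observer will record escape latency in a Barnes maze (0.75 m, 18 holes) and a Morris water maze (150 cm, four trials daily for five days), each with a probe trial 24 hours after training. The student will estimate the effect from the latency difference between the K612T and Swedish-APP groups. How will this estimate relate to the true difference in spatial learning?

Escape latency depends on how quickly and willingly a mouse moves as well as on whether it knows where to go. The estimate therefore rests on whether the other influences cancel between the K612T and Swedish-APP groups. Both share the PS45 background, surgery, vector, dose and overexpression of Swedish APP, so injection damage and viral inflammation should largely cancel, as they would not against the uninjected controls.

Activity and anxiety need not cancel exactly. The substitution may alter APP processing, and hippocampal amyloid pathology can affect exploration. To account for a latency difference of, say, 40 versus 30 seconds, however, one group would have to swim about a third faster over the same path, or spend much longer floating or hugging the wall. That is a large change to expect from one residue in a protein delivered locally to CA1, with motor pathways and vision essentially untouched. The Barnes maze is more sensitive to willingness to explore, but the water maze compels movement, and probe-trial preference for the target depends little on speed. Swim speed and path length from the same trials would reveal any substantial imbalance.

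Matched titre also does not guarantee equal APP protein. However, the constructs are nearly identical, so delivery should be similar, and any change in turnover or cleavage caused by the substitution is part of the effect being measured. It matters only when attributing that effect to lactylation itself, which threonine imitates imperfectly.

The latency difference should therefore be a fair estimate of the substitution's effect on spatial learning, with the correct expected direction and no substantial systematic bias from activity or anxiety. It is best taken across the training curve, since groups converge when all mice are naive or all have mastered the task, and read alongside the probe results.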